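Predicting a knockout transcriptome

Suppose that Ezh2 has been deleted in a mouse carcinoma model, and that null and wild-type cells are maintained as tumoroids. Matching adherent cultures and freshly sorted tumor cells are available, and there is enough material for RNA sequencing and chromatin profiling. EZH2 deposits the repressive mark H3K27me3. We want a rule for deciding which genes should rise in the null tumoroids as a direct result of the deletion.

Start with one promoter. Direct derepression requires that it carried H3K27me3, lost enough of it, and has activators available. A list of classic Polycomb targets addresses only the first condition.

The second can fail because deletion leaves EZH1. In lung adenocarcinoma tumoroids, most peaks vanish, but Hox, Sox and Nkx promoters tend to stay marked. Slow division may let EZH1 keep up, although this is unproven. Hox genes can thus rise in monolayers yet stay silent in tumoroids, where lineage genes that lose the mark, such as Foxp2, respond.

It follows that contrasts must be computed within each system, since pooling can cancel opposing changes. It also follows that deletion must be verified through EZH2 protein and global H3K27me3. Hox genes with negligible raw counts are simply unexpressed.

Combining the requirements gives the rule:

Candidates = upregulated in tumoroids ∩ upregulated in sorted tumors ∩ mark lost in tumoroids.

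Define upregulation as log fold change above 0.5 with FDR below 0.05, and loss as a peak disappearing or falling at least twofold. Hox retention is known from one model, so map it in yours.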